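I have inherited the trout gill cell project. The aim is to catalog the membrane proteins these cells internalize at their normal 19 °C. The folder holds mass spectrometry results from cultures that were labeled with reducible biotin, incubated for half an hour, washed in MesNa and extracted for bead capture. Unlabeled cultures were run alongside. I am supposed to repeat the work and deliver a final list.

There is no labeled sample that stayed cold and was then stripped. Unlabeled cultures reveal sticky proteins, but cannot show me surface biotin that survived MesNa. If uptake here is only 3% and 2% of outside label persists, roughly two fifths of the signal is spurious.

I need my own numbers for r(1 − f)/[f + r(1 − f)], since residuals can differ twentyfold between labs and uptake varies too. I will stain fixed, permeabilized cells with fluorescent streptavidin for cytometry, scaling to unstripped cells. The cold, stripped sample supplies r, and the increase after incubation supplies f. A nonreducing blot against serially diluted unstripped lysate will cross-check r.

For the preparation, I will work at 0–4 °C with calcium- and magnesium-containing PBS. After 10 minutes of chilling come three 10–20 minute strips in fresh 300 mM MesNa (50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA, 0.2% BSA), a rinse, 10 minutes in 5 mg/mL iodoacetamide and a wash. Both reactions need darkness.

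If the spurious share matters, my chance to hide it is while the cells are whole. They will get 30 minutes in 25–50 µg/mL free streptavidin in PBS with 1% BSA, followed by five washes so that none meets the internal biotin. The evidence is slim and may not extend to fish, so I will titrate until cold controls look unlabeled without dimming intracellular staining in incubated cells.

Next come 20 minutes in reductant-free RIPA, 10 minutes at 18,000 × g and a 1:4 dilution in PBS with protease inhibitors. I will load streptavidin beads, wash with detergent and high salt, and elute in PBS containing 150 mM MesNa and 0.1% Triton X-100.

The cold control gets identical handling, and its area comes off every peptide. Proteins barely above it stay off my list, which will also lack anything recycled or degraded.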